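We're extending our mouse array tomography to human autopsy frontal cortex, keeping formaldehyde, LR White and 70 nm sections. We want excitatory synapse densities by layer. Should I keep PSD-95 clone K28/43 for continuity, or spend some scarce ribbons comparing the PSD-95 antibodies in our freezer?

You would be trusting a single recognition site after the specimen's condition has changed. Sites can become unreadable while their protein stays put. On dying T cells, for example, one antibody nearly stops staining the enzyme ADAM10 even as its activity rises, probably because the site gets pulled against the membrane.

Your change is the delay between death and fixation. If that obscures the site, ordinary cortex will appear stripped of synapses.

Spend the ribbons. K28/43 works on mouse and surgical cortex but gives almost no specific labeling in autopsy cortex processed the same way, for reasons not yet established. Sibling clones K28/77, K28/74 and K28/37 do work. Get those, and titrate them on sections from several of your donors. Choose by how many synapsin-paired puncta each finds per volume, and what fraction of its puncta are paired.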